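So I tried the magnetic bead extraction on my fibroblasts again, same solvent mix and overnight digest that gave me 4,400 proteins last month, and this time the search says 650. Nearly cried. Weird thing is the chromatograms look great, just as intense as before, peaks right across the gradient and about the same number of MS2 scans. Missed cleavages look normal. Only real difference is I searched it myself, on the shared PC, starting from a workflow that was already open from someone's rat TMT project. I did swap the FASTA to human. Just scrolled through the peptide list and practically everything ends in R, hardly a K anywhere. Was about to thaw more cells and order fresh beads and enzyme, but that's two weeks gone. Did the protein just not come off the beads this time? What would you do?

Your prep is almost certainly fine, so don't thaw or order anything. The search very likely still has TMT set as a fixed modification on lysine. That adds 229 Da (304 for TMTpro) to every K, so your unlabelled lysine peptides can't match and you're left with those ending in R. Protein stuck on the beads would have given weak chromatograms.

Here's what I'd do:

1. Open the search settings and look for TMT on K and peptide N-termini. A fixed N-terminal tag would have wiped out nearly all the R peptides too, so that one is probably variable or absent.

2. Start from last month's workflow or a clean label-free template, since other TMT settings may be lurking, including reporter quantification and filters.

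3. Set trypsin with two missed cleavages, fixed carbamidomethyl on C (if you used iodoacetamide or chloroacetamide), variable methionine oxidation and protein N-terminal acetylation, and 1% FDR. Use the human FASTA plus contaminants. Typical tolerances are 10 ppm for precursors and 0.02 Da for Orbitrap fragments, or about 0.6 Da for ion trap fragments.

4. Search the new raw file alongside one from last month. You should see roughly half the peptides ending in K and a protein count back near 4,400.

If there was no TMT setting, check that the enzyme isn't set to Arg-C and that there's no other fixed lysine label. Only if last month's file searches well and the new one still lacks K peptides would I suspect the sample. In that case, run an open search, for example in FragPipe, to look for an unexpected mass shift on lysine before repeating any bench work.

Keep the leftover digest frozen, and save the working search under your own name so the shared PC can't catch you out again.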